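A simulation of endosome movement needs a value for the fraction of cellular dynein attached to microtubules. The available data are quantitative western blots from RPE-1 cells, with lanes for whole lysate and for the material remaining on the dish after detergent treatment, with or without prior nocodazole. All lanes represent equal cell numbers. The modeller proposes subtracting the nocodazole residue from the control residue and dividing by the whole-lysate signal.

Start from what enters a lane. Let M be the dynein retained on microtubules and B the dynein retained on everything else, including nuclei. With subscripts v for vehicle and n for nocodazole, the residue signals are

Sv = Mv + Bv and Sn = Mn + Bn.

For total cellular dynein T, the desired fraction is Mv/T. The proposed estimate is instead

(Sv − Sn)/T = Mv/T − Mn/T − (Bn − Bv)/T.

It is reliable only if both extra terms are negligible. Thorough depolymerisation makes Mn small, but nothing forces Bn to equal Bv. Indeed, nocodazole can raise residual dynein, together with dynactin, BICD2 and LIS1, apparently because they gather on the nuclear envelope and resist extraction there. The last term then outweighs the microtubule loss, and the estimate has the wrong sign. A smaller gain would give a plausible but understated parameter.

Even with Mn at zero, two equations contain three unknowns. Further blots cannot resolve them, so the procedure must add spatial information.

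1. Establish that Mn is likely to be small by showing loss of tubulin and of MAP4 or EML4.
2. Measure Sv, Sn and T within the linear range, without scaling to any dynein partner.
3. Image dynein under both treatments, before and after extraction, starting at the nuclear rim. The size of recruitment is not established across cell types, so it cannot be borrowed.
4. In extracted vehicle cells, estimate the share p of background-corrected dynein fluorescence that lies on microtubules, counting the envelope only in the denominator. Then Mv/T is approximately p × Sv/T.
5. Vary the image masks to obtain a range for p, because chance overlap can inflate it.
6. Run the simulation across that range and at higher values too, since weakly attached motors wash away. Without images, report only Sv/T, as a ceiling on the extraction-resistant microtubule fraction.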